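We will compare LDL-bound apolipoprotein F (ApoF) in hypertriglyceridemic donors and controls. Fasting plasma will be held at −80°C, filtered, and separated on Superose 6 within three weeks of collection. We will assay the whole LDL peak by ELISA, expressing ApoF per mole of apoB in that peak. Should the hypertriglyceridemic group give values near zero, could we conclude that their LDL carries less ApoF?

Many readers will object that these donors might simply have fewer LDL particles, but dividing by apoB takes care of that.

I paused longer over the interval before separation, because complexes can come apart in storage and leave a carrier looking empty. Respiratory syncytial virus likewise changes in the cold, with its fusion protein losing its original shape within days of refrigeration. In plasma at −80°C, ApoF gradually leaves LDL and elutes at about 96 kDa, so archived samples need that peak added to the LDL peak.

That shift takes months, however. The profile holds for at least two, and these samples will wait three weeks at most. Provided the controls read normally, the conclusion would be justified. Assay the LDL fractions as proposed.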